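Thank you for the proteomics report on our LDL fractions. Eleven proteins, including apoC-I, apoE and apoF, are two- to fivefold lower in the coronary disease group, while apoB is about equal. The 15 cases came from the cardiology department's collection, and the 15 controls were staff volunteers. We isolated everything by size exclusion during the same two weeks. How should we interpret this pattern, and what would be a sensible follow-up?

My first suspicion is a difference in sample history. If the cases were banked and the staff gave fresh blood, disease is confounded with storage, even though you isolated everything together. Over months at −80 °C, apoF leaves LDL and elutes near 96 kDa, while apoB stays with the particle. Storage may shift other exchangeable proteins too, but that needs checking separately.

The next candidates are treatment and collection conditions. Cardiology patients usually take statins, and blood drawn at catheterization often contains heparin, which releases lipases that remodel lipoproteins. Age, fasting and triglycerides may also differ. A real disease effect is possible, but this comparison cannot yet isolate it.

I would follow up in this order:

- Get the draw dates, tube types, processing delays, storage temperatures, thaw counts and medications. Plot the eleven proteins per apoB against storage time, bearing in mind that a flat trend would not exclude a loss that is already complete.

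- Measure apoE, apoC-I and apoF in whole plasma and across all fractions, continuing past albumin, from about four samples per group. Similar totals with more in the HDL or lipoprotein-free fractions indicate redistribution. For apoF only, add any 96 kDa peak to the LDL peak to estimate what was originally bound, excluding the 470 kDa HDL pool, which appears stable. Lower totals point toward treatment, biology or degradation. Check your existing chromatograms too, since extra void material suggests aggregation.

- Split fresh plasma from four to six volunteers and fractionate it unfrozen, after one thaw and after three, copying the cardiology protocol. Reproducing the pattern would strongly implicate handling, although a negative result would not clear years of storage. Expect apoF to pass this test, since its loss takes months.

- Confirm the finding in newly drawn cases and controls from the same clinic, matched for age, sex and statin use. Collect fasting EDTA plasma before any heparin, keep it at 4 °C and fractionate within a day or two in mixed order. A targeted assay of these proteins plus apoB is enough.

If new recruitment is impossible, use patients without coronary disease from the same collection, matched for storage time and thaws. Statistical adjustment cannot rescue the present comparison if the groups' storage histories do not overlap.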